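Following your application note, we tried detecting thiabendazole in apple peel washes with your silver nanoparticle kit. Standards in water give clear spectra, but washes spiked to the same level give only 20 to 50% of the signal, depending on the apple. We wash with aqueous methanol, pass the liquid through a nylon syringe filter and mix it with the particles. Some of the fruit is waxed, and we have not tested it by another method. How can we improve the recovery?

The likeliest cause is wax and other peel material coating the silver or changing its aggregation, which would explain the variation between apples. The nylon filter may also retain thiabendazole, and methanol can lower the signal relative to water standards.

To separate these, compare equal concentrations in water, wash solvent, filtered wash solvent, and apple wash spiked before and after filtration. A drop in solvent alone implicates methanol, so match it in your standards and keep it low. A drop on filtering means you should centrifuge instead, or try hydrophilic PTFE and discard the first millilitre. A low signal in wash spiked after filtration, relative to solvent, shows matrix suppression.

For suppression, first dilute the wash five and ten times with water, since the dilution-corrected result often improves. Chilling and centrifuging helps remove wax. If that is insufficient, acidify the wash, load it on a mixed-mode cation exchange cartridge, rinse with methanol and elute with ammoniacal methanol. Evaporate and redissolve in your standard solvent, keeping pH and mixing time constant.

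Quantify by standard addition to each wash, using three or four levels within the linear range, as one calibration will not suit every apple. Always run unspiked wash, because waxed fruit may already carry thiabendazole. Finally, check a few samples by HPLC or LC-MS, since spiked washes do not test extraction from the peel.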